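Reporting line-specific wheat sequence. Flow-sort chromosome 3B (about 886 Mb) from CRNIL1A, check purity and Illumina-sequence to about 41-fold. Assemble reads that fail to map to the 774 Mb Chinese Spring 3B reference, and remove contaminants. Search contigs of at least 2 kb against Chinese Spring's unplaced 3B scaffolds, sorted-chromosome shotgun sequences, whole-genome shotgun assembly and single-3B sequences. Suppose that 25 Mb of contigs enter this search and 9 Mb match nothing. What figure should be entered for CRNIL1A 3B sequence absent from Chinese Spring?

Subtraction identifies line-specific sequence by its failure to match, so it depends on how completely the other line has been sampled. The 774 Mb reference is roughly 110 Mb shorter than the chromosome, and unmapped reads will therefore include shared sequence that falls in its gaps. This is why the initial 25 Mb cannot be reported as absent.

Could the remaining 9 Mb also lie in gaps? The second search covers unplaced scaffolds and separately generated shotgun and single-chromosome data, whose gaps will largely differ from those of the reference. It has already removed 16 Mb. To survive wrongly, a stretch of at least 2 kb would have to be missed by every one of these resources, despite being readily sequenced and assembled from CRNIL1A. A few contigs may do so, but they are unlikely to make up much of the total.

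Enter approximately 9 Mb of CRNIL1A 3B sequence absent from Chinese Spring, about 1% of the chromosome, counted in contigs of at least 2 kb.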